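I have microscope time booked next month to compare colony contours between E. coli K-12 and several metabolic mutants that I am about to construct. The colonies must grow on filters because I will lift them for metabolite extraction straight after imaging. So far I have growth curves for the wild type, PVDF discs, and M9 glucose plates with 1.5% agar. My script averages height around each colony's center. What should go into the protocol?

The decisive step is to knock out the flagellin gene, *fliC*, before constructing anything else. Your script assumes that a colony looks alike from every side. Motile E. coli break that assumption because they can travel across a filter even when hard agar lies beneath it. Averaging then smears their irregular contours, obscuring metabolic effects.

Derive each mutant and reporter from the ΔfliC strain, which also becomes your control. This one deletion is enough for consistent, symmetric growth, so preserve *flu* and *fimA*.

For each run, dilute a five-hour LB culture roughly 1:5,000 into M9 with 0.5% glucose. Shake for 16–22 hours at 37°C, diluting again to stay under OD600 0.6. Filter sparsely enough to isolate individual founders, and transfer the discs immediately to equally filled plates. Image and extract at one fixed age.

How much scatter this removes has not been measured. Spend your first session examining day-old colonies with and without *fliC*, checking roundness and directional agreement before running the script. This background is unsuitable for questions about swimming or flagella-dependent structure.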